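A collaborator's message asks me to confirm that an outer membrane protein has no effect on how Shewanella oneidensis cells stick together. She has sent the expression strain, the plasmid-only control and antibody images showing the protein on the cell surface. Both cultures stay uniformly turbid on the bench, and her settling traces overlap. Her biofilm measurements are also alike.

The images establish display, but nothing here tests cohesion after forced contact. Cells that neither catch each other in suspension nor coat a surface may still cling inside a pellet.

My plan is to bring late exponential cultures to OD600 0.5, then centrifuge 5 mL portions in matching tubes (3,200 × g, five minutes, 4 °C). I must resist my habit of pouring off and resuspending. The tubes will roll as they are, at 33 rpm and room temperature, while I take OD readings from the top over 120 minutes. Experience with this assay is narrow, so a pilot should establish a spin that lets the control erode steadily.

For each of at least three independent runs, I'll integrate OD over time by the trapezoid rule. Less area means more resistance to dispersal, although packing or sticking to the tube could contribute. A final thorough resuspension will reveal unequal growth or lysis. I'll agree to a negative result only if the confidence interval for the area difference fits inside a margin we set beforehand.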